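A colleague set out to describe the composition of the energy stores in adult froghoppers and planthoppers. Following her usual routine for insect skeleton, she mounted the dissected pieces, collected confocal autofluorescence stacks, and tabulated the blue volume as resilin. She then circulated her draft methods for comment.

Blue volume cannot be read as resilin volume in these structures, because their chitinous cuticle emits blue under the same 405 nm laser. Adjusting the threshold will not supply the missing contrast. She should give resilin its own label by incubating specimens overnight in Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100). Exciting at 488 nm and collecting 520–580 nm then maps resilin. The 405 nm channel, collected at 410–465 nm, maps cuticle once the stained regions are excluded. Ultraviolet photographs taken before staining provide a necessary check, since the dye lacks chemical specificity.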